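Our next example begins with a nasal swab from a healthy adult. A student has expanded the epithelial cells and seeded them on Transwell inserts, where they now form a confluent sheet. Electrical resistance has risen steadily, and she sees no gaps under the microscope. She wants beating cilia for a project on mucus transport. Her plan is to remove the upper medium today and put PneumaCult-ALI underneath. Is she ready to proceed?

Yes, she is. Some of you hesitated when you heard "nasal swab," so let's recall when nasal cells need extra preparation.

Grow them as organoids inside Matrigel, and most form solid balls. Their cilia would normally point into a central cavity, and without one there is probably too little room. For those cultures, you can open the lumens with about four days of Advanced DMEM/F-12 without growth factors before giving PneumaCult-ALI and DAPT. That advice rests on qualitative observations, and other labs have had mixed success, so test it beside directly switched wells if you ever use it.

Now, where are this student's cells? They are lying in a sheet on a membrane. Their apical surface faces the open upper chamber, and the cilia will have all the space they need. She can follow the ordinary air–liquid interface procedure.

First, she saves an undifferentiated insert for RNA. Second, she prepares complete PneumaCult-ALI, including the supplements, heparin and hydrocortisone. Third, she removes the expansion medium from both chambers and refills only the lower one. She then feeds from below every other day. When mucus starts to accumulate, she rinses the surface gently with warm buffered saline and removes the rinse.

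She should allow roughly three to four weeks for a well-ciliated layer. On a day chosen in advance, she records several preselected positions on each insert at a consistent temperature. She includes the quiet fields, because filming only the best patch would hide poor coverage. Finally, she stains for acetylated tubulin or checks that FOXJ1 and SNTN have risen relative to her saved sample. With ciliation confirmed, she can start measuring mucus transport.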